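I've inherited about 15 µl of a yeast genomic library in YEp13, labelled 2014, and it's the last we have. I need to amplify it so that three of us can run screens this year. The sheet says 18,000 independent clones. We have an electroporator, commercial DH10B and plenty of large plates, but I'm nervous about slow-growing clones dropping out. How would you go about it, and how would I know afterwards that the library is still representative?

I'd electroporate a little of it, grow at least 200,000 colonies on plates, and prepare DNA directly from the scraped cells. That gives over tenfold coverage, and avoiding liquid growth limits competition. I'm assuming the tube holds DNA. If it's a glycerol stock, titre it and plate directly.

1. Spin the tube down, quantify the DNA and keep at least half untouched.
2. Run a pilot with about 10 ng in 20 to 25 µl of electrocompetent DH10B, using a 1 mm cuvette at 1.8 kV, 200 Ω and 25 µF. Recover in 1 ml SOC for an hour at 37 °C and plate dilutions. Include a pUC19 control to distinguish poor cells from poor DNA.
3. Scale up, aiming for 500,000 colonies on about 20 to 25 large (150 mm) LB plates with 100 µg/ml carbenicillin or ampicillin. Plate dilutions alongside for the true count. If the yield is low, pool several electroporations, desalting the DNA if it arcs.
4. Grow at 30 °C for about 20 to 24 hours, harvesting while colonies are still small.
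5. Scrape into cold LB and mix thoroughly. Freeze single-use aliquots in 15% glycerol and maxiprep the rest, using several columns and a low-copy protocol. Make enough for all three of you, and never amplify serially.

The colony count is your first evidence of coverage, although it can't restore clones already lost. Digest about 20 individual minipreps, expecting mostly inserts of varied sizes, and compare digests of the old and new pools for new dominant bands. You can also patch 100 colonies onto tetracycline, because BamHI-site inserts disrupt that resistance, so growth estimates the empty vector fraction.

The best check is to sequence both pools, a few million short reads each, and compare genome coverage, which shows exactly what dropped out. More cheaply, PCR ten scattered genes from both and confirm that the library complements a yeast auxotrophy other than leu2.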